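Why might an identical test give different answers on the same strain or variety?

Consider the bacterium Acinetobacter baumannii. Starters grown standing still produce more biofilm on glass than shaken starters, although both are adjusted to one density. Signals that build up in still broth probably prepare the cells to stick.

Now consider winter wheat. Leaves are frozen by a fixed programme, and their fluorescence is used to rank hardiness. Those picked after weeks of frost give a better ranking than those picked just after hardening, possibly because frost conditions the photosynthetic membranes. Both assays inherit something from the period before they begin.

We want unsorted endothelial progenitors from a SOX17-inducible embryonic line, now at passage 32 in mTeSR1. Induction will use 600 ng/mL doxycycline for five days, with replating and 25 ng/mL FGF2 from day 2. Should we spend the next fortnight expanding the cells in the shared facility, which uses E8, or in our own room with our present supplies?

The options differ before the standard treatment starts, and living material can carry such differences forward.

| Part | Bacteria | Wheat | Stem cells |
|---|---|---|---|
| Earlier condition | Agitation | Frost exposure | Maintenance medium |
| Fixed procedure | Growth on glass | Laboratory freeze | SOX17 and FGF2 |
| Outcome affected | Biofilm amount | Ranking accuracy | Purity |

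The pattern cannot identify the better medium, which has to be learned from this system. Staying in mTeSR1 is likely to give about 50–65% CD31+CD34+ cells, a shortfall easily blamed on the induction.

Choose the facility, because several passages in albumin-free E8 can give about 90%. The reason is unknown, and the evidence is limited to one line. Aim for three passages, although no minimum is established. Keep one plate in mTeSR1, induce both cultures identically, and check the gain by CD31/CD34 co-staining on a common harvest day between days 5 and 8.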